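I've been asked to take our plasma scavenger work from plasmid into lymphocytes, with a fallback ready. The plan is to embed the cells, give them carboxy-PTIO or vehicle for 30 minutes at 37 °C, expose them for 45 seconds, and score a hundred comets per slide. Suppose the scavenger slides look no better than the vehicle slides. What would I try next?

My instinct would be to add more and wait longer. But that assumes a reagent can only subtract damage, and my grounds for thinking so would come from a system with nothing alive in it. Once there are membranes and enzymes to disturb, a blocker can generate the signal it was meant to remove. My scavenger could be intercepting nitric oxide perfectly well while producing comets itself. I would blame poor uptake, raise the dose, and perhaps make things worse.

Carboxy-PTIO alone can give about 60% damage in lymphocytes under these conditions, a score that plasma then leaves unchanged. The mechanism isn't established, and some other cells seem unharmed, so I need to see what mine do.

The next experiment, or better the first, is therefore scavenger and vehicle at zero exposure and at 15, 30 and 45 seconds, with buffer and a positive control, on three separate occasions. If the raw curve starts high and stays flat, the reagent is responsible. I'll cut the dose or incubation and recheck plasmid protection, or find a replacement. If it starts normally and climbs more gently than vehicle, I have protection. Only if it tracks vehicle from zero onward will I look into uptake, depletion or the possibility that nitric oxide is uninvolved.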